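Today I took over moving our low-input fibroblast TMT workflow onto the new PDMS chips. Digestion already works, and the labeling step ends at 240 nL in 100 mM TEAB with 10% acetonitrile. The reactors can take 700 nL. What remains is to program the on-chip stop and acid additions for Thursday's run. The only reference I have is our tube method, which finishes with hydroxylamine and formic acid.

I should program a one-hour Tris quench and leave the hydroxylamine on the shelf. Copying the tube method would put hydroxylamine and then formic acid into PDMS, where they can turn channels dark and produce bubbles that stall flow.

With a 200 mM stock at pH 8 and a 50 mM target, I need 240 × 50 / (200 − 50), or 80 nL of Tris. I will keep the shaker on throughout, as these small reactors can take 20 minutes just to mix. Then 320 nL of 10% formic acid gets me to 5%. That totals 640 nL, which fits. Pooling and C18 cleanup follow.

Should I also replace the bicarbonate, given that acid releases carbon dioxide from it? I see no need, because a Tris quench avoids the trouble even with TEAB at this acid strength.

The cause has not been established, and our chips may behave differently. Tomorrow I will run a blank and take pictures after each addition. I want the acidified reactors to look just as clear as the labeled ones.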